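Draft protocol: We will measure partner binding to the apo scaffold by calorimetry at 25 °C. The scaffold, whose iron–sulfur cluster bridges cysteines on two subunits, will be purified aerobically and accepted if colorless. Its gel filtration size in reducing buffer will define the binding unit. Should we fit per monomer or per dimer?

Comments: This equates unloaded with empty, although samples can retain an equivalent of whatever is withheld. A truncated helicase can unwind DNA without added fuel, probably using nucleotide carried through purification.

Here the scaffold can purify as a colorless dimer, probably bridged by stray metal, doubling your supposed apo binding unit. Its as-purified size cannot decide the model.

1. Strip overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, and compare sizes at matched concentrations.
2. Size a folded mutant with alanines replacing the bridging cysteines.
3. Remove chelator, restore cluster to a portion anaerobically, and look for colored dimer.
4. If stripping and mutation give monomer and cluster restores dimer, titrate stripped, chelator-free protein and fit per monomer.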